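At the edge of a tissue section, stained cells give way to bare glass. Ask a computer to place a small infrared image on that slide, and it may choose this edge over the true site. Its score, mutual information, rewards any consistent pairing, even tissue with glass.

Now think of an ecologist using merged land cover maps. A low forest score can mean few trees, or merely that the source maps disagree. Species from poorly classified regions then seem to dislike almost every habitat. Each number answers to two influences, and its reader remembers only one.

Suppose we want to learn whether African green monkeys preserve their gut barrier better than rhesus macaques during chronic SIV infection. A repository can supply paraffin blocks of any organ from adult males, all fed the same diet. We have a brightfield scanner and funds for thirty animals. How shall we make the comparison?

You might reach for lipopolysaccharide, or LPS, and myeloperoxidase in the colonic lamina propria. But these also answer to several influences. Leakage is our true image position, our real forest. What the tissue normally holds is our glass, our map disagreement.

No analogy tells you which species holds more, so you must know this: healthy green monkeys exceed healthy rhesus on both stains, and match some chronically infected rhesus. Yet their epithelium is intact, and their peripheral nodes contain almost no LPS. Perhaps their phagocytes retain it, though that is untested. You would see damage where there is none.

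So include uninfected animals of both species, and judge each infected group against its own. Trace claudin-3 over three or four stitched stretches at 100× for percentage damaged length. Stain axillary nodes for LPS and E. coli. Read high, stable staining with continuous epithelium and clean nodes as containment, and a rise with breaks and positive nodes as failure.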